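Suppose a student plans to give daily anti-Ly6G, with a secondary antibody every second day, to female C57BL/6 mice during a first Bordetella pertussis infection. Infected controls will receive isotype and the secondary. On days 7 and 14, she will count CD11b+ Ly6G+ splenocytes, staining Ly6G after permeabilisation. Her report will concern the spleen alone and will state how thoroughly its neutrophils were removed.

Question 1: When can a single neutrophil count mislead after this treatment?

It can mislead when a conclusion rests on clearing neutrophils from the nose. In these mice, nasal Siglec-F+ cells are reduced more consistently than Siglec-F− cells, so their sum can disguise a population that remains. Laboratories report differing results, and anyone doing nasal work should check by counting both.

Question 2: Does that concern affect her report?

It does not, because she is drawing conclusions only about the spleen. Siglec-F+ neutrophils are scarce there in treated and control mice alike, so the total is essentially a count of one subset. Her intracellular stain already deals with the masking of surface Ly6G by injected antibody.

Question 3: How should she analyse the samples?

She should obtain absolute neutrophil numbers per spleen. For each day, she divides the treated mean by that day's control mean, subtracts the result from 1 and multiplies by 100. She should go ahead with the total count and report this percentage, with its confidence interval, as splenic depletion.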